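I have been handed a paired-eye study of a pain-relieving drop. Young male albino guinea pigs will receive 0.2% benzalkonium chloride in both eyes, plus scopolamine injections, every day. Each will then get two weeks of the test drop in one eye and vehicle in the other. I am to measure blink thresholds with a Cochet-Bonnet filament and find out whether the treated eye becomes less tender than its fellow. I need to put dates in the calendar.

Both eyes get the benzalkonium chloride, so both will go through this regimen's numb phase together, and pairing cannot rescue an early baseline. Hands-on experience is that corneas are swollen, sometimes ulcerated and barely responsive around day 10. I would be comparing two eyes with no tenderness to relieve. On unchanged dosing, they are hypersensitive by day 21 and remain so through day 35.

So my baseline goes on day 21, with treatment on days 22 to 35 and induction running throughout. That timing works in practice, though it hasn't been tested against other start days. The injury is severe, so I need veterinary monitoring and humane endpoints agreed first.

I will randomize eyes once ulcers have largely healed and the animals blink at a longer, softer filament than saline controls. Sensitivity tends to keep climbing, so I also want untreated model animals alongside. A less sensitive eye counts as improved only if its surface and nerves are no worse. I am booking the room for five weeks.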